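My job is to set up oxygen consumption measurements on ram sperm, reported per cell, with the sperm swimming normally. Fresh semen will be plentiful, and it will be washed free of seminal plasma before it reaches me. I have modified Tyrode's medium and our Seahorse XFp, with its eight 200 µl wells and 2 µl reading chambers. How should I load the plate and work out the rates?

People will ask about seminal plasma supplying stray substrates, but the wash deals with that. What catches my eye is the mismatch between the space the cells occupy and the space being read. When a detector takes in a small portion of an even suspension, the signal follows concentration, and most of what was added goes unseen.

Here, 99 of every 100 sperm will be outside the chamber. A load borrowed from an attached-cell method could leave me barely above background, and dividing by the whole load would make these rams look metabolically feeble.

The answer is known for mouse sperm. About 8 × 10⁶ free swimmers per well give steady oxygen consumption and acidification, with mixing replenishing the oxygen between readings. I suspect that ram sperm can also go untethered, but their demand may differ, so that figure is only a starting point.

I'll try 2, 4 and 8 million in duplicate uncoated wells, with two blanks, mixing for two minutes, waiting for one and measuring for three. A usable load should read well above the blanks, hold a steady rate, and show raw oxygen rebounding every cycle. If the rebound falls short, I'll mix longer or use fewer cells. Finally, I'll count a mixed sample from each well after the run and normalize to the sperm in 2 µl.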